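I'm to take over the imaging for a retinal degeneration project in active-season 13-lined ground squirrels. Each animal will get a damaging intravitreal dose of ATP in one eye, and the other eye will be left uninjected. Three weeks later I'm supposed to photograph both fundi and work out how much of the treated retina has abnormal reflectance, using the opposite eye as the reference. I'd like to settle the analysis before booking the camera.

The comparison rests on the opposite fundus staying normal. Do I have a reason to doubt that?

I would with sodium nitroprusside. In these squirrels, 30 μL at 1.2–1.5 mM leaves something like half of saline-injected fellow eyes damaged, though nobody has pinned down the route. A difference between eyes can then miss a real lesion, and I'd want each eye followed from its own baseline, with extra animals on vehicle alone.

But we're injecting ATP. Uninjected eyes opposite damaging ATP doses look normal on fundus imaging, and that is exactly our control and our readout. The fellow eye is a reasonable reference, with the bonus of matching for age and pigmentation. My effort belongs in making the photographs comparable.

First, I'll randomize which side gets ATP, so that any habit I have in aligning left and right eyes doesn't track treatment.

Second, I'll dilate both eyes and image them in one session with fixed illumination, exposure and gain. This matters most, because automatic exposure could erase a brightness difference or create one. I'll keep the corneas moist and retake hazy frames.

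Third, I'll cover several corresponding fields in each eye, using the horizontal optic nerve head and the vessels as landmarks.

Fourth, I'll define abnormal reflectance before seeing the results and have coded images outlined by a masked grader. Each eye's score will be abnormal area divided by gradable area, with glare excluded by the same rule on both sides.

Finally, I'll subtract the uninjected eye's score from the ATP eye's score, giving one difference per squirrel. I'll report the average with a confidence interval and run a paired test. I'll describe it as a change in fundus appearance, since photographs don't count cells.

The design is sound as handed to me. I'm keeping the uninjected eye as the control and booking the camera.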